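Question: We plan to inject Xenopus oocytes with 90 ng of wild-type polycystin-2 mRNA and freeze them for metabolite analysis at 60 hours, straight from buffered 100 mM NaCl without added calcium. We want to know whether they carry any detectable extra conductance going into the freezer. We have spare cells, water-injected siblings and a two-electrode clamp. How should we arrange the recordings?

Best answer: Most people would worry about calcium reducing the current, but your buffer has none added.

A subtler issue is the short incubation, since an early look misses whatever develops gradually. Some bone ceramics, for instance, spare red cells for an hour but burst them over a day. Similarly, this dose of polycystin-2 appears silent at days 3–5 yet can give current on day 7.

That misleads only someone asking what the channel can eventually do. Your samples' history ends at 60 hours, and current that would have arrived later cannot change their state at freezing. Clamp the spares and water controls at 60 hours in that same buffer. Hold at −50 mV, step from −100 to +100 mV, and report the comparison for that age.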